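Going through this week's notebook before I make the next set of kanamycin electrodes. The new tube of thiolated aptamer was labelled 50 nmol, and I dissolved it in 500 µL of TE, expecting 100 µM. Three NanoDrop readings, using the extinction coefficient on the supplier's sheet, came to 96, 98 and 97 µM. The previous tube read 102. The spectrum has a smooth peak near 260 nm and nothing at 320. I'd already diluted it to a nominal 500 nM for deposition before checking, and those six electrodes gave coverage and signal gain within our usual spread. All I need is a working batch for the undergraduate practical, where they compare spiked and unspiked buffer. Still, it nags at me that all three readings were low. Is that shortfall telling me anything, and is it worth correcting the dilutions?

No, that shortfall tells me nothing useful, and the dilutions can stay as they are. The mean is 97 µM, just 3% low, which is within the combined uncertainty of the supplier's stated amount, my pipetting and the NanoDrop. All three readings came from one solution, so they share any small offset and don't count as three separate warnings. The previous tube was off by about as much the other way.

My nominal 500 nM was about 485 nM, too small a difference to matter for deposition. The spectrum is clean and the six electrodes behaved normally, which is all the practical needs. I'll write 97 µM on the tube, freeze it in aliquots and make the next set the same way.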